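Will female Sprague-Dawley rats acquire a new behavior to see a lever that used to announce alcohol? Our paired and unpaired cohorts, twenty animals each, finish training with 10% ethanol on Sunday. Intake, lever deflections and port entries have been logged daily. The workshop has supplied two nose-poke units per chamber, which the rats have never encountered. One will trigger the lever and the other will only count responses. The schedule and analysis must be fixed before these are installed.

Our conclusion will rest on four daily tests. With alcohol cues, a blank first test can precede a preference that appears on only some days, possibly in sign-trackers alone.

On Sunday, we will classify sign-trackers by lever engagement. On Monday, we will remove the port and allow brief exploration of both units, without cue or ethanol, using the counts to balance sides. This habituation does not ensure an effect on Tuesday, and masking by exploration remains unconfirmed. Gradual learning could also produce a delay.

From Tuesday to Friday, unrewarded tests will run for 30 minutes after the first active poke, ending at 60 minutes for nonresponders. The lever will appear for 2.5 seconds following active pokes one through three, then under variable-ratio 2.

We will calculate (paired active − paired inactive) − (unpaired active − unpaired inactive), analyzing group, unit and day jointly. Prespecified, multiplicity-corrected comparisons will include sign-trackers against their paired peers.

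Laboratories' findings are mixed. Only one underlies the ethanol delay, and others commonly see food cues work within a session without reporting habituation. We will inspect both units' daily counts to verify the timing locally.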